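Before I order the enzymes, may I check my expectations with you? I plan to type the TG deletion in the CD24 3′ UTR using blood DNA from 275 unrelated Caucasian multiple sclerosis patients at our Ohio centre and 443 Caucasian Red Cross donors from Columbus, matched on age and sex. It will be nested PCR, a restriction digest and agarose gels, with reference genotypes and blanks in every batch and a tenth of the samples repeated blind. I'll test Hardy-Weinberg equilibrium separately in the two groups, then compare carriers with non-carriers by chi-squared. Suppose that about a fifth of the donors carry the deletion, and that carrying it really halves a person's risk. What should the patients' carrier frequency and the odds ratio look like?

The expected frequency follows from the odds. Donors with a carrier frequency of 20% have carrier odds of 0.25. Multiple sclerosis is rare enough for the odds ratio to approximate the relative risk, so halving the risk gives patient odds of 0.125, or a carrier frequency of 11.1%.

Ancestry could distort this, since Caucasian is a broad category and separate Hardy-Weinberg tests would not reveal a difference between the groups. However, creating or erasing a nine-point gap takes a large imbalance. Even if two European subgroups differed by ten points in carrier frequency, and their representation differed by twenty points between patients and donors, the shift would be only two points. With both groups recruited in Ohio, stratification is likely to move the estimate less than sampling error does.

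CD24 also has intronless pseudogenes, which could contribute product to the digest and confuse the calls. Anchoring an outer primer in the intron excludes them, and substantial co-amplification should show up in the reference genotypes. This is worth confirming in the primer design, but gives no reason to expect a different result.

The patients should therefore show about 11% carriers, roughly 31 of 275, against about 89 of 443 donors, with an odds ratio near 0.5. Those counts give a 95% confidence interval of roughly 0.32 to 0.78 and a chi-squared near 10, with p around 0.002. Power at the two-sided 5% level is roughly 85 to 90%, so the study should detect the supposed effect.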